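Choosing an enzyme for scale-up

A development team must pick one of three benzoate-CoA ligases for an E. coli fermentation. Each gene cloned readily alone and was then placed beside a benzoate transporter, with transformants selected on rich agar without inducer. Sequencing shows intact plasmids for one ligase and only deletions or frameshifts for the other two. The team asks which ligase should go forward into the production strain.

Choosing the survivor could mean choosing the weakest enzyme. Uninduced promoters leak, and rich agar can supply trace substrate, so an effective transporter and ligase may drain free CoA into unusable benzoyl-CoA.

Rebuild all three candidates with a thioester-consuming enzyme, such as biphenyl synthase, on the same plasmid from the outset. It can be slow, since it only has to clear a trickle. These larger plasmids may clone more readily. Confirm uptake and activation, then rank the ligases by product formation. Support for this rescue is qualitative, so check whether the missing candidates now emerge intact.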